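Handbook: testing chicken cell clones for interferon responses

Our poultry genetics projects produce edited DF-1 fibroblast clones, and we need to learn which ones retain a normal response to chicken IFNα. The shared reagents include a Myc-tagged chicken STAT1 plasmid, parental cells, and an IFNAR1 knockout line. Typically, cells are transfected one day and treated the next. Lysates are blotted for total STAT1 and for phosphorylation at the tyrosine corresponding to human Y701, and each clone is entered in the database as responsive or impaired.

Never enter a clone as responsive on the strength of a treated band alone. Transiently overexpressed STAT1 can be phosphorylated without type I interferon signaling, which can hide even a severalfold defect. The evidence is limited and comes from mouse fibroblasts, while some human lines behave cleanly. Nobody knows why, so establish what happens in DF-1 cells.

1. Measure native STAT1 in untransfected cells if the antibodies detect it. This matters most, because it removes the source of the artifact.
2. If the tag is necessary, first test parental and IFNAR1 knockout cells, each with and without IFNα. Knockout lanes cannot be assumed to be empty, and they reveal how much signal bypasses the receptor.
3. Include untransfected and empty-vector wells. These separate the effect of introducing DNA from the effect of extra STAT1.
4. Titrate the plasmid toward native expression, keeping total DNA constant with empty vector. Choose a dose that leaves little knockout signal and a clear parental response. This remedy is sensible but unvalidated, so let the controls decide.
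5. Blot input lysates and score tagged and native STAT1 separately where they resolve. A Myc pull-down cannot remove background carried by the tagged protein. Native STAT1 can also become phosphorylated in transfected cultures, so it is an unreliable internal reference.
6. Run every clone untreated and treated. Calculate (phospho/total after treatment) divided by (phospho/total without treatment). This distinguishes a response from a preexisting band. Parental cells should score well above one and knockouts near one.
7. Trace leftover background before classifying clones. Signal caused by empty vector and lost in knockouts points to secreted interferon. Signal that climbs with STAT1 dose and remains in knockouts points to overexpression. Both may contribute in parental cells.

If parental and knockout cells do not separate clearly, record the run as uninterpretable.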